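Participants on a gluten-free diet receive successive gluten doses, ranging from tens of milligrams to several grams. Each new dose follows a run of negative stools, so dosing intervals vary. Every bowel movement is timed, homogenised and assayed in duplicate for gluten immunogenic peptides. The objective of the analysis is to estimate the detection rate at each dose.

Attribution will depend on time since every preceding dose. Negative stools will not be accepted as proof of washout, because excretion after gram doses can pause for days and resume a week or more after ingestion. Concentration will not decide the source, since late positives resemble those from fresh small doses.

We will apply windows of 0.5–3 days for 50 mg and 0.5 to at least 8 days for gram doses or a normal diet. A positive will be attributed only if it lies within a single window. Where a dose's only positives lie in overlapping windows, the outcome will be "indeterminate, possible carryover", regardless of intervening negatives.

Each rate will be reported twice, with indeterminate outcomes counted as detected and then as undetected. If windows overlap for everyone, we will state that the design cannot isolate the later dose.

Because these windows rest on limited evidence, additional participants will receive only the earlier dose, with matching sampling and negative-stool requirements. Their positivity, c, will correct observed positivity, q, through p = (q − c)/(1 − c), assuming independence. This estimates group detection without resolving individual cases.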